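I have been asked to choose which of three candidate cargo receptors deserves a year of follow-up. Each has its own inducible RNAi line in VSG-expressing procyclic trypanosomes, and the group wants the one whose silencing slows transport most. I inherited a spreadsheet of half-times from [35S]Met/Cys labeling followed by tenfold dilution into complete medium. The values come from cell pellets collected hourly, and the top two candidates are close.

I should hold off ranking until I know when labeling stopped, and repeat the chases with cycloheximide unless dilution proves sufficient. Some such lines incorporate for another half hour. By calculation, 20% extra label delays reaching half the starting signal by about a quarter, so unequal carryover could reverse my leaders. Evidence for this behavior is sparse, and hourly pellets cannot exclude it.

For each line, induced and uninduced, I will immunoprecipitate cells and medium at 0, 5, 10, 20 and 30 minutes, with no drug or 10–100 µg/mL final already in the warm chase medium. Flat drug-free totals would support the spreadsheet. Rising totals mean repeating all conditions identically at the lowest effective dose. Normalizing to the peak would be a poor rescue, because transport has begun by then.

I will fit full-length fractions from three biological replicates, chased for four hours, to exp(−kt), and check late slopes for drug effects. Then I will rank induced-to-uninduced ratios of ln(2)/k with confidence intervals. Half-times extrapolated beyond the chase should not decide a close contest.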